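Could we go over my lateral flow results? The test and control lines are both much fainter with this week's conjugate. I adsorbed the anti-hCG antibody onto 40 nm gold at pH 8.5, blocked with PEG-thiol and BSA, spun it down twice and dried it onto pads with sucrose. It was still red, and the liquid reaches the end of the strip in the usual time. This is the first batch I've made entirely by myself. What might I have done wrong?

My first suspect is the PEG-thiol. Thiols bind gold more strongly than adsorbed antibody does, so they can displace it, and long PEG chains can mask what remains. The particles stay red and run normally but bind poorly at both lines. Make a small batch blocked with BSA alone, allowing 30 to 60 minutes for the antibody to adsorb, then 30 minutes in 0.5 to 1% BSA. If earlier batches also used PEG-thiol, compare the dilution, timing and order of addition with whoever made them, as these details often go unwritten.

Next is losing gold during the spins, since a dilute conjugate still looks red. Compare its absorbance near 530 nm with a good batch and load the pads at the same optical density. If the supernatants were pink, spin longer, starting from about 6,000 g for 20 minutes. A broadened peak or a stubborn pellet suggests aggregation instead.

The third possibility is poor release or damage during drying. A pad that stays pink after a run is holding on to your conjugate. Use about 5% sucrose with 0.1% Tween 20, dry thoroughly at 37 °C, and store with desiccant.

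To separate these quickly, run any leftover liquid conjugate beside a good batch at matched optical density, using the same strip lot and hCG standard. If yours works, the problem is pad loading, drying or release. If only yours is faint, it is the conjugation, so split the next batch and block with and without PEG-thiol. If both are faint, check the strips and running buffer.

Should BSA alone not restore the lines, screen pH 7.5 to 9 with 5 to 20 µg of antibody per mL of OD 1 gold. Before blocking, add NaCl to 1% in an aliquot of each and choose a little more antibody than the minimum that stays red. Test each batch wet before you dry it onto pads.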